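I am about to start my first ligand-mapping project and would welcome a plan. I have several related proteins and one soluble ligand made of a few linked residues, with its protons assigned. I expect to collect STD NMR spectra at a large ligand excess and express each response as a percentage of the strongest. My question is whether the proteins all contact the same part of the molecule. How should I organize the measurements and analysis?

Before you calculate anything, compare the ligand's line shapes with and without each protein. That comparison decides whether your percentages can be trusted.

A protein can broaden one residue's signals into the noise, leaving no STD to measure. Normalization gives no warning, because it awards 100% to the best remaining proton. You could then report that two proteins prefer different residues when one residue was simply invisible in one sample.

Human galectin-4 does this to the internal galactose of linker-bearing lacto-N-neotetraose at 50-fold excess, whereas galectin-8 and galectin-9 give usable maps with the same ligand and settings. It isn't established how common this is elsewhere, so give each of your proteins its own check.

Start with a ligand-only sample and one mixture per protein at the ratio you will use for STD. Use one buffer, one temperature and one field throughout. Take a 1D proton spectrum of every sample with the relaxation filter disabled, or it will remove the very signals you are looking for.

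Examine the free ligand and note any lines that are broad already. Their width is no evidence of binding, so call them undetermined. Then lay each mixture's spectrum over it and go through your assignments, noting particular lines that become much broader or disappear.

Now collect the STD data and sort the proteins. Those without marked selective broadening get ordinary percentage maps, which you can compare directly. For any protein that does cause it, distrust the full map, including the values for peaks that still look good. A workable option is to annotate the ligand in two colours, one for broadened protons that probably take part in binding and one for clear STD. Draw no order of importance from those colours.

When you write up, report an absent STD as little contact only where you have seen that proton stay sharp with that protein, and enter every other absence as unresolved.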